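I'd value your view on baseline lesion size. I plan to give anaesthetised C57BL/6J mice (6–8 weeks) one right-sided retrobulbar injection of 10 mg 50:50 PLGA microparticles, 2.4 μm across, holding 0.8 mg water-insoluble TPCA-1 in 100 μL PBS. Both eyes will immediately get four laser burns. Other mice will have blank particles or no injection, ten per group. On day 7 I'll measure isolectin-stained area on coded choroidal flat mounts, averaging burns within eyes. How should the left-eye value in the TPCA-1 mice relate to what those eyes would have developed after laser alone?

PLGA particles of this size form a depot behind the injected eye. After some initial release from their surfaces, a poorly soluble drug leaves gradually over weeks as it diffuses out and the polymer hydrolyses. The adjacent sclera and choroid see the highest concentration, while drug picked up by the blood is diluted through the body and cleared.

Could enough circulate to treat the left eye, or to suppress the marrow and spleen that supply its macrophages? Your 0.8 mg in a 20 g mouse is about 40 mg/kg, which would matter if it arrived all at once. If roughly a quarter to a half comes out in the first week, though, that averages only 1.5 to 3 mg/kg a day. Sustained systemic inhibition with compounds of this kind generally takes repeated dosing at around tens of mg/kg a day. An early burst could give some brief exposure, but it is unlikely to damage immune organs or appreciably hold back a week of vessel growth in the opposite eye.

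So I'd expect the left eyes of the TPCA-1 mice to develop about the same lesion area as they would after laser alone. Their mean should sit close to the left-eye means of your blank-particle and uninjected groups, within the usual scatter, and your design will show that directly. If the drug works, the smaller lesions should be in the injected right eyes.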